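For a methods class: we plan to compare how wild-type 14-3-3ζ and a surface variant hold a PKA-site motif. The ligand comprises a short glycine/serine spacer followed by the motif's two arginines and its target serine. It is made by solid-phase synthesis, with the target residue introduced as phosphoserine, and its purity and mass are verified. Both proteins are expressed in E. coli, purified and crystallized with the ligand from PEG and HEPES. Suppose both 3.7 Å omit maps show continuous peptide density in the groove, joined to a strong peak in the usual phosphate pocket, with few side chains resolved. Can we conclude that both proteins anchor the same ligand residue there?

At 3.7 Å, with few side chains visible, I cannot read the peptide's register from its shape. A glycine/serine spacer is nearly featureless, and arginine side chains are often disordered, so a model shifted by a residue or two could fit about as well. The identification has to come from what could chemically produce the strong peak.

If the ligand had been phosphorylated with a kinase, I would wonder whether a spacer serine had also been modified, giving the variant another anchor to choose. Here the phosphate is installed at a defined position during synthesis, and purity and mass are verified. Mass alone would not locate it, but the synthetic route does. The ligand never passes through E. coli and meets only purified protein, with no kinase or ATP supplied. Phosphoserine is stable near neutral pH, and its phosphate will not plausibly migrate to another serine in the drop. Any hydrolysis would give a much weaker binder that competes poorly with intact ligand.

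Could something else occupy the pocket? A free anion or the sulfonate of HEPES might sit there, and at this resolution neighboring densities can merge. But that would require an unphosphorylated stretch of peptide to lie in the groove, apparently bonded to the anion, while its own phosphoserine forgoes the site adapted to bind it. No sulfate or phosphate precipitant is present to encourage this. A terminal carboxylate is likewise a poor rival, being both a weaker scatterer and a weaker anchor. A bacterial peptide carried through purification is unlikely to dominate over added phosphopeptide, and omitting the ligand from the map calculation addresses the main source of model bias.

That leaves one credible source for a strong peak joined to the peptide in either crystal. I would conclude that both proteins anchor the target phosphoserine, with little risk of misassignment, and proceed as planned. The conclusion concerns the anchoring residue, and does not extend to identical arginine contacts or equal affinity.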